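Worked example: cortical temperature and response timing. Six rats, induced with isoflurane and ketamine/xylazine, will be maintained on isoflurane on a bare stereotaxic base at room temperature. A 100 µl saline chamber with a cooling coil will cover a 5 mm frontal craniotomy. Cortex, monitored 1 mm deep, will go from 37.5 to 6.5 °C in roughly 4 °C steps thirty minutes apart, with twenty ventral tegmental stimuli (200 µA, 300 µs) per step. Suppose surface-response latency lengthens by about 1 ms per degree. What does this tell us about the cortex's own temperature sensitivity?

The latency includes activation in the ventral tegmental area, conduction through deep brain and synaptic transmission in cortex. Assigning the whole change to cortex requires the rest of that pathway to stay at a constant temperature.

Here it will not. About eight steps at thirty minutes each take four hours, and an anaesthetised rat on an unheated base regulates its temperature poorly. Its core will probably fall by several degrees, possibly to 30 °C or below, taking the deep brain with it. Hypothermia also deepens anaesthesia at a fixed isoflurane setting. Because the cortical steps run only downwards, these changes accumulate alongside the intended cooling and push latency in the same direction in all six rats. The cortical probe cannot distinguish them.

The total increase is about 31 ms. As a rough illustration, if the deep pathway contributes 10–20 ms and slows by 30–50%, it adds 3–10 ms, a substantial share. Local cooling very likely contributes much of the delay, but these data cannot say how much.

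The experiment needs a feedback heating pad holding the core near 37 °C, ideally a deep-brain temperature probe, and rewarming steps to confirm that latency recovers.

As designed, 1 ms per degree reflects cortical cooling combined with progressive whole-body hypothermia, and it probably overestimates the cortex's own temperature sensitivity.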